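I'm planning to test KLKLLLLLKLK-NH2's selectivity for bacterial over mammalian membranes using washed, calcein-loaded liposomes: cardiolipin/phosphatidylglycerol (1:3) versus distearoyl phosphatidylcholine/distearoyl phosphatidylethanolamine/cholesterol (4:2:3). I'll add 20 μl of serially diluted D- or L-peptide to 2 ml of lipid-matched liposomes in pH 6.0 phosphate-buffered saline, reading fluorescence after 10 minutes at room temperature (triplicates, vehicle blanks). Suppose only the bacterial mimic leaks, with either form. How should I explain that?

The distearoyl chains in your mammalian mimic are what stand out. DSPC melts at about 55 °C and DSPE at about 74 °C, so at room temperature, with a third of the lipid being cholesterol, this bilayer will be highly ordered and tightly packed. Similar compositions are used in drug-carrying liposomes precisely because they leak so little. Real mammalian membranes contain plenty of unsaturated lipid and are considerably more fluid, as your bacterial mimic will be if it uses the usual natural or unsaturated lipids.

That changes the interpretation. Your liposomes differ in both charge and packing, and both differences favour leakage from the bacterial mimic. Even a peptide that damages mammalian cells could leave these distearoyl vesicles intact for 10 minutes.

You could say that both forms permeabilise the anionic liposomes, which suggests that no chiral recognition is needed. Attraction between the lysines and the anionic headgroups is a plausible contributor, but the result would not establish selectivity for bacterial over mammalian membranes.

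To test that, use POPC/POPE/cholesterol at the same ratio, and ideally compare POPC with POPC/POPG to isolate charge. Include melittin as a nonselective lytic control, and add Triton X-100 at the end to define full release. Triton alone confirms dye loading without showing that a peptide could open the vesicles. If your peptides also spare fluid neutral liposomes and red blood cells at bactericidal concentrations, you can reasonably call them selective.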